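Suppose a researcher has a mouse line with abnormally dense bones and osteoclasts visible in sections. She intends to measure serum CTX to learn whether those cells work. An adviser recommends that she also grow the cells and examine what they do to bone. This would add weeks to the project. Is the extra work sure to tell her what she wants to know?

Yes, provided the control cultures work, it will tell her whether the cells can resorb bone under those conditions. Without it, she could overlook a severe defect and attribute the dense skeleton to excess formation. In global Snx10 deficiency, mice can have about 2.5 times normal CTX while their cultured osteoclasts remove hardly any mineral. Laboratory experience with Ae2, Clc-7 and cathepsin K mutants shows the mismatch too. The Snx10 mice have rickets, but a line without rickets should not be presumed safe.

Dividing CTX by TRAcP 5b is not a dependable shortcut. Those working with cultured cells find that silencing Snx10 cuts TRAP secretion as well as resorption, so the denominator may be distorted by the very defect being sought.

The promise extends only to what culture measures. It does not give total resorption in the animal or explain a high CTX, and the two methods have never been ranked for diagnostic accuracy. Its advantage is that the work of the cells is observed directly.

The procedure is as follows.

1. Measure serum CTX in about six mutants and six wild-type littermates.
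2. Harvest precursors from each animal. Use spleen for both groups when bone occupies the mutant marrow cavity.
3. Differentiate equal numbers on bone slices. A mineral coating can expose poor mineral removal but may miss faulty collagen digestion.
4. Count the osteoclasts, measure the total volume of their pits and divide volume by count.
5. Examine the wild-type results first, and repeat the experiment if those cells have barely resorbed.
6. Compare the genotypes.

When mutant cells perform normally, use CTX only together with histology, since capable cells can still fail in the body. When they form but resorb poorly, diagnose an osteoclast defect and do not let normal or high CTX overturn it.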